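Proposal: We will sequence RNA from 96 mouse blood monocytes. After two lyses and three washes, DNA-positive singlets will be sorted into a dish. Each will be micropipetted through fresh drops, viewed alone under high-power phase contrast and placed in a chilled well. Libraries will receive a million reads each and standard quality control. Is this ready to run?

Review: A sorter's singlet can be an unresolved group whose contents are all attributed to one member. In directly sorted mouse blood, this probably explains why some 40% of passing wells can contain globin despite thorough cleanup. Red cells have no nucleus for the gate to detect, and such datasets call for a globin score as a covariate.

The extra cell has to remain unseen, however. You will rinse and inspect every monocyte after sorting, at a magnification where red cells and reticulocytes are plainly visible. Each well therefore receives a cell already confirmed to be alone. Go ahead with standard quality control, as written.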